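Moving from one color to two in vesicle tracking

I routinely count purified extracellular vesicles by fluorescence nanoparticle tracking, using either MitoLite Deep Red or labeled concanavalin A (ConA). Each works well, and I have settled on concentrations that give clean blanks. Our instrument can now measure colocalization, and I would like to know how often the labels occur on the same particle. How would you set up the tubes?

Incubate with MitoLite first, add ConA later, and verify both channels against your single stains. Simply combining your recipes is tempting because the targets differ, but it can make nearly the whole MitoLite population vanish from the count. ConA readings may shift as well. Whether blocked access or quenching is responsible remains unsettled.

Use 1 µL of MitoLite working solution per 10 µL of vesicles at around 1 × 10¹⁰ particles/mL. After a provisional hour at room temperature, protected from light, pipette in 1 µL of ConA without washing. Read at about the two-hour mark, after topping up to 1 mL with PBS.

Prepare one-color tubes with the same volumes, dye levels and exposure times. For every tube, work out fluorescent concentration over scatter concentration. Dividing the two-color figure by its one-color counterpart tells you how much detection you kept. If it falls further below one than replicate noise explains, wait longer before ConA or reduce it. This advice rests on one laboratory's experience, so include a both-at-once tube initially to see how your vesicles behave.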